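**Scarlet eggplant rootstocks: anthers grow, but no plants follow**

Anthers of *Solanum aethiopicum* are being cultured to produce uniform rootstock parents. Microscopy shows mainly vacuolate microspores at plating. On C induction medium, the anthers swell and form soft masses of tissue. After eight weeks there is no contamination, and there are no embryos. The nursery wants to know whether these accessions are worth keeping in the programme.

**Likely cause.** The medium may be favouring callus. C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, does this in some common eggplant genotypes that can form embryos on another recipe. Plating more is unlikely to help, and dropping the accessions would be premature.

**Remedy**

1. Confirm the anther length richest in vacuolate microspores for each accession.
2. Chill buds from young plants at 4 °C for 24 hours, then surface-sterilise them.
3. Prepare auxin-free medium with 2.2 g/L MS including vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This is the key change.
4. Plate three replicates of 15 anthers per accession, concave side down, and a matching set on C medium.
5. Incubate for eight days at 35 °C in darkness, then at 25 °C with 16 hours of diffuse light daily.
6. After induction, subculture every 15 days on 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
7. Inspect from the first week, and section early globular structures to verify them. Cotyledonary embryos may appear within a month. Score embryos and callus separately, excluding somatic callus at the cut filament.
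8. Move cotyledonary embryos to the step 3 medium without zeatin riboside.
9. Check regenerants by flow cytometry and with markers heterozygous in the donor. Doubled haploids should retain under about 5% heterozygosity.
10. Scale up the better medium. Anthers needed equal target embryos divided by normal embryos per plated anther, excluding abnormal and albino structures. Allow for losing over half before acclimatisation.

**Limits.** Support comes from one common eggplant family in one laboratory and season, so your comparison must decide for scarlet eggplant. Several ingredients differ between the media, so zeatin riboside alone cannot be credited, and the benefit of chilling is unconfirmed.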